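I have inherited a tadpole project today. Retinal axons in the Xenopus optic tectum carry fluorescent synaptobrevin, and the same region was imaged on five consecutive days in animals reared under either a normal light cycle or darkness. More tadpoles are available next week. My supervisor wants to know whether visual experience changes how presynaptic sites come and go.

I should use the daily images for net density and record fast movies for anything about individual puncta. In growing axons, vesicle clusters can shift, split and fuse within minutes. If I paired them across days, each relocation would become a loss and a gain, and an effect of darkness on mobility would look like altered turnover. Selecting big clusters would not protect me, since they can move too. The earliest days would probably suffer most.

For the existing series, I will identify a common volume from stable landmarks and count in 3D with fixed settings, trying diameters of 0.5–5 µm first. I will drop sessions with an obscured view or shifted mean punctum brightness. Density is count/volume, and percentage change is 100 × (D₂ − D₁)/D₁. I will plot every field before pooling and group fields by tadpole. Five days leaves little room for three-day bins. A flat curve could still conceal balanced addition and removal.

Next week, at each age and in both conditions, I will collect a stack every 30 seconds for up to 30 minutes and track in 3D. My provisional movement threshold is 0.1 µm/s, provided stationary puncta jitter less than that. A Gaussian mixture fitted to diameters will separate small from large, and each class gets its own fraction moving within five minutes. For movers, I want speed, plus path length and net displacement each divided by movie duration. Splits and merges get separate rates of 100 × events/(puncta × minutes).

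The evidence behind this caution is thin and comes from mouse cortex, so my movies must show how far tadpole puncta stray relative to a plausible matching radius. With no postsynaptic marker, I also cannot call a moving cluster a synapse.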